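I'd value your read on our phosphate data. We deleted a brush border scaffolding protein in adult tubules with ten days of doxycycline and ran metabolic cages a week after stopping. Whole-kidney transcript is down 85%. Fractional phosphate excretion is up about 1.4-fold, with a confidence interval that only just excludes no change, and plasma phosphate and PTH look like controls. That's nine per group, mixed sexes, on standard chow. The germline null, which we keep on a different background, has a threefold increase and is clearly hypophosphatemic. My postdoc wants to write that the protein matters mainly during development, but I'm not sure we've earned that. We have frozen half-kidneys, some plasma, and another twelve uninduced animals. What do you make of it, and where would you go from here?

You haven't earned it yet. My first suspect is residual protein, since tubular cells renew slowly and can retain stable proteins for weeks after the transcript falls. Whether your scaffold does needs checking. Strain background comes next, then too little time for phosphate depletion.

- Blot brush border membranes from the frozen kidneys for the scaffold and NaPi-IIa. Use cortex, since whole kidney can hide slower loss there, and stain for undeleted proximal tubules.
- Measure plasma intact FGF23, since a fall would suggest compensation.
- Give the remaining twelve doxycycline, ideally six per genotype balanced by sex, consider a booster on days 28 to 30, and wait six to eight weeks from the first dose. Measure excretion on standard chow, then daily through five days of 0.1% phosphorus diet to expose a conservation defect, sampling at consistent times.

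A developmental claim needs confirmed cortical protein loss (aim for about 90%) and both models on one background. For now, write that adult deletion modestly increases phosphate excretion at one week.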